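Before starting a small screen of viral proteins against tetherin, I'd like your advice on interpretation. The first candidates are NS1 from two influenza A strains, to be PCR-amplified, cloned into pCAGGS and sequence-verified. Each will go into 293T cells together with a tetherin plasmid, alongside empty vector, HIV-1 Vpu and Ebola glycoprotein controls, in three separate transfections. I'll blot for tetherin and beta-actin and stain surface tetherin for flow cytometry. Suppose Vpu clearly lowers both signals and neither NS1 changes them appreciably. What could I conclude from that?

The blot measures total tetherin, and flow cytometry measures how much sits at the cell surface. Vpu removes tetherin from the surface and promotes its degradation, so its effect shows that both assays can detect a loss. Ebola glycoprotein, however, counteracts tetherin without appreciably lowering either signal.

Could NS1 simply be too scarce to act? That would require both sequence-verified constructs to express poorly from a strong promoter in highly transfectable cells, where NS1 is normally readily made. Cotransfection also delivers it largely to the same cells as tetherin, and Vpu shows that delivery works. Inadequate expression is therefore an unlikely explanation, and an NS1 blot of the same lysates would document this.

You could conclude that neither NS1 appreciably reduces total or surface tetherin under these conditions, so neither behaves like Vpu. Report each relative to empty vector across the three transfections, normalising the blots to actin. Whether they counteract tetherin without removing it, as Ebola glycoprotein does, is a separate question that these measurements do not address.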